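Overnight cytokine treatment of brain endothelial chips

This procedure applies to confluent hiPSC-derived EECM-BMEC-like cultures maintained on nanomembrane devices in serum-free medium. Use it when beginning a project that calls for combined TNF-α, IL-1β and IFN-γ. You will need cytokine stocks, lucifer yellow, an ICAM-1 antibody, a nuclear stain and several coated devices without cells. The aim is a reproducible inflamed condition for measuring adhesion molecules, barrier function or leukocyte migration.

1. Titrate upward from 1 pg/ml before committing to a dose. Include 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, using the project's medium and timing, normally 16 to 20 hours. Cell loss can begin around 50 pg/ml, so conventional ng/ml treatments may destroy the layer you intend to study.

2. Document coverage before assaying or fixing. View all of the live membrane in phase contrast and score gaps as below or above one cell's size. Other readouts cannot be interpreted without this, and holes discovered later are easily mistaken for handling damage.

3. Perform a one-hour lucifer yellow assay, as confluent layers may still be permeable. Use Ps = Ct·V/(Ci·t·A), in which Ct is sample concentration, V is sample volume, Ci is applied concentration, t is elapsed time and A is membrane area. Apply 1/Pe = 1/Ps − 1/Pm, with Pm from the coated blanks, to isolate the cells' contribution.

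4. Assign every device a category. Tight means Pe of 0.6 or less, leaky means above 0.6 through 1.5, and disrupted means above 1.5, all in 10⁻³ cm/min. Confirm that untreated devices read roughly 0.4. Enter those too damaged to run as such, because excluding them conceals injury.

5. Normalize ICAM-1 to same-day untreated devices and count nuclei. Increased signal with steady counts supports activation, while falling counts indicate loss.

6. Set the working dose by purpose. Default to 10 pg/ml for activation and migration, where large openings could dissipate chemokine gradients. Use approximately 25 pg/ml when disruption is the goal.

7. Standardize the treated side, since basal exposure draws fewer neutrophils across monocultures than apical exposure. Do not raise the dose for pericyte cocultures, which leak despite the added cells.

8. Return to step 1 for a different line, serum, flow or single cytokines. These defaults have support from only one line and platform.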